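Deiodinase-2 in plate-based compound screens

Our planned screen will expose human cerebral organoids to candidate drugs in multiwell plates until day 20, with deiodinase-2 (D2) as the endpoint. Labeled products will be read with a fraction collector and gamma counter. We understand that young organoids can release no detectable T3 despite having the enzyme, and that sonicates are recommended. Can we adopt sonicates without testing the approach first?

Your endpoint is the enzyme itself, and sonicates do reveal D2 in day-20 organoids whose medium misses it. Adopt them now, but pilot the reaction conditions on your equipment.

1. Harvest every plate at one age, because five days can bring a nearly threefold change.
2. Sonicate washed organoids on ice and measure protein, so that size differences don't resemble drug effects.
3. Combine outer-ring ¹²⁵I-T4, purified that day, with 0.5 µM T4 and 10 nM unlabeled T3. This mixture is known to work.
4. Try 50–100 µg protein, 20 mM dithiothreitol and 100,000 cpm per 200 µL, for 1–3 hours at 37°C. These are starting values, so verify linearity, under 20% substrate use, and near-equal T3 and iodide counts.
5. Count tissue-free blanks, because conversion will be roughly 1% or lower. For a marginal signal, pilot again at 1–2 nM T4.
6. Compute 2 × blank-corrected T3 count fraction × total pmol T4 ÷ (mg protein × hours), doubling for label released as iodide.

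Keep T4 constant throughout the screen, and rank the compounds by their effect on enzyme capacity.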